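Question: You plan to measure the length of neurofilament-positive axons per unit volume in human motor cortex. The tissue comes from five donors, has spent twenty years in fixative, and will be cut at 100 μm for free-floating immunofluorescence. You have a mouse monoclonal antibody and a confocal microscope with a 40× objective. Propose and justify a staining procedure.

Model answer: A measurement per volume requires the probe to reach all parts of a compact material. Regions that it cannot enter contribute nothing, however much target they contain. Thus a dissolved radical meant to boost magnetic resonance signals from fungal walls can fail unless ground in, probably because it cannot approach the tightly packed polymers.

Cross-linked cortex may similarly hinder antibody, leaving central axons unlabeled and their length underestimated. Grinding would destroy the anatomy, but repeated fresh primary often gives deep labeling without retrieval or clearing.

I would first reduce autofluorescence with 18–24 hours of ultraviolet light, then permeabilize in 0.3% Triton X-100 for 30 minutes and block. Next would come three 72-hour incubations at 4 °C with shaking, each in newly prepared primary at 1:200. After washing, I would apply fresh secondary twice, for two hours each. Before measuring, I would confirm that axons are evenly labeled from face to face.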